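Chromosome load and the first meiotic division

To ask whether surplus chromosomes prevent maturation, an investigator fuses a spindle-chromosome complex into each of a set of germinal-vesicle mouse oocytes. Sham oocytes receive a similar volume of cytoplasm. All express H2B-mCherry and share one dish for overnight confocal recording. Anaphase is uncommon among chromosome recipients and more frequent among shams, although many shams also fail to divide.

Sharing a dish equalizes exposure, but recipients may be more easily harmed by that exposure. Recording could thus enlarge or even create the arrest, particularly when shams also struggle.

Allocate recipients and shams from every batch to recorded and unrecorded culture, with otherwise matched handling. Score polar bodies in all four groups at one time, verifying segregation with chromosome spreads. Subtract the recipient division rate from the sham rate under each condition. Only the gap in unrecorded culture can be assigned to transfer itself. Until it is measured, report reduced anaphase entry "under live imaging."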